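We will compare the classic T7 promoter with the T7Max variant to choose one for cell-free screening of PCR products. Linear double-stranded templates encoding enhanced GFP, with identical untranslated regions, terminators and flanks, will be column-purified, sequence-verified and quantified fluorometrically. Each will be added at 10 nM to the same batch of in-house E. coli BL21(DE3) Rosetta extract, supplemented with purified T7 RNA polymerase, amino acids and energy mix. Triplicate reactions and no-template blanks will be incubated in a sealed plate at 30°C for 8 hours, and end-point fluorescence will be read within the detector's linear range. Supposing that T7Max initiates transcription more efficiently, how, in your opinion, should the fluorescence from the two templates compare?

Let's follow the signal from DNA to protein. We have the same template concentration, untranslated regions and reporter, so each transcript should be translated about equally well. More initiation should then give more GFP, unless something else hides the difference.

First we should consider RecBCD, which is active in this kind of extract and attacks linear DNA from its ends. It could cut the yield severely. To reverse the ranking, however, it would have to destroy the T7Max template faster by enough to cancel its initiation advantage. We have identical flanks, one batch of extract and only a small internal sequence difference, so that is unlikely. Degradation should shorten the productive period for both templates similarly, and our blanks will show whether enough signal remains.

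Could we instead saturate translation or exhaust the energy mix, so that both reactions reach the same plateau by eight hours? That can happen with strong T7 expression from stable templates. Here, even the classic promoter would have to reach that ceiling from 10 nM of unprotected, decaying DNA. We are more likely to be limited by how much RNA is made before the template disappears, and stable GFP preserves that early difference until the end point.

We should therefore expect higher fluorescence from T7Max, although the gain need not be proportional to the gain in initiation. The comparison suits our intended screen of PCR products. If both signals sit near the blank, we can add GamS or Chi-site decoy DNA to both reactions.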